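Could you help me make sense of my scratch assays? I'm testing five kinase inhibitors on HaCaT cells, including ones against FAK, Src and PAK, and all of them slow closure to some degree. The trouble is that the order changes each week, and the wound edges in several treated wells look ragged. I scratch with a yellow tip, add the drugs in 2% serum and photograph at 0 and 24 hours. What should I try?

My best bet is that variation in the scratches and monolayers is larger than the differences between drugs. Switch to silicone culture inserts for a uniform 500 µm gap, seed a fixed number of cells, and start at the same time after confluence, since HaCaT behaviour shifts with density. If you keep the tip, use a guide, wash twice and exclude unusually wide or narrow wounds.

A single 24-hour image also mixes migration with proliferation and hides differences once wounds close. Photograph marked positions every two to three hours for 12 hours, and calculate edge speed relative to that plate's DMSO control, using triplicate wells. If you need longer, pretreat with mitomycin C (about 5 µg/mL for two hours) and wash it out.

For the ragged edges, check your time-zero pictures first. If they were already ragged, the tip tore the sheet, which HaCaTs are prone to. If it developed later, suspect toxicity or weakened adhesion, the latter being plausible with FAK and Src inhibitors. Add propidium iodide at the end, and lower the dose if edge cells are dying. Live, attached cells advancing unevenly may be a real phenotype.

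Finally, a ranking at one concentration mostly reflects the doses chosen. Run four or five concentrations from single-use aliquots, with all drugs on the same day. If the order still shuffles, report them as indistinguishable.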